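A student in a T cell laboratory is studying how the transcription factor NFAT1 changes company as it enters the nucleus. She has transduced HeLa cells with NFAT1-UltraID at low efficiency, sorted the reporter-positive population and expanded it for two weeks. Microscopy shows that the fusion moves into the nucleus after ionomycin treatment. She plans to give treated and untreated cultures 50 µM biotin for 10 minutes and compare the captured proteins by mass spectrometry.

The same ligase can label within minutes in one kind of cell and take hours in another, so the host cell determines the conditions.

Question 1. Does her pulse need changing?

It does not. The pulse can fail in primary human T cells that have been activated and expanded. For those, one begins with 500 µM biotin for 16 hours, or roughly 2 hours when timing matters, in normal medium. Although her bait is important in T cells, her host is HeLa, an established line. Transduction, sorting and expansion do not change that, so she should keep her plan.

Question 2. How should she carry out the experiment?

She first plates bait cells, untransduced cells and cells carrying UltraID on an inert protein of similar size, all in regular medium. She treats each with ionomycin or vehicle. Half the dishes then receive 50 µM biotin for 10 minutes at 37°C, and half receive none. She washes them well in cold buffer to remove free biotin, which would compete during capture, and lyses them. After saving aliquots for blotting and total protein measurements, she incubates the remainder with streptavidin beads.

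Question 3. What should she check, and would overnight labeling be safer?

Before submitting the beads, she should see a streptavidin signal that rises clearly with added biotin and differs between bait and control. Afterward, she should look for known partners such as calcineurin, compare enrichment with total abundance and repeat the screen to see which hits recur. Overnight labeling offers no advantage once the short pulse passes these checks. It would pool neighbors from everywhere NFAT1 had been during the night and could raise background, obscuring the very change she wants to observe.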